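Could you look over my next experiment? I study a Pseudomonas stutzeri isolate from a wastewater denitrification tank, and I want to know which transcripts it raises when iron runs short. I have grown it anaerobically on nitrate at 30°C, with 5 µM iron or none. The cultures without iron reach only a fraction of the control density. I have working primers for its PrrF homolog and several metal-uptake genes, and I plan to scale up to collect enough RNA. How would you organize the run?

Change how you restrict iron before scaling up. In nitrate-respiring P. aeruginosa, omission almost halts growth while scarcely inducing PrrF or pvdS, so neither a thin culture nor low cellular iron proves a response. Adding the Fe(II)-binding protein calprotectin to replete medium lets that species grow and strongly induces both. Cells probably need some obtainable iron to respond, so harsher depletion is unlikely to help. Reports are mixed even for that species, and you will need to test this in yours.

1. Prepare one defined medium for both arms, with 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of copper and nickel. Include 1 mM calcium so that the protein binds metals tightly.
2. Exchange calprotectin into 20 mM Tris, 100 mM NaCl, pH 8.0. Divide its A280 in a 1 cm cuvette by 18,450 to get heterodimer molarity.
3. Grow your starter with all its metals. Inoculate at OD600 0.05 into acid-washed, stoppered glass vials purged of oxygen.
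4. Pilot 0, 10, and 20 µM calprotectin with matched buffer volumes. The P. aeruginosa conditions are 10 µM for about 8 hours at 37°C, but keep your 30°C and sample several times.
5. Run the main experiment at the lowest dose that raises PrrF while viable counts are still increasing.
6. Check that feoB and phuR also rise, if your isolate has them. Confirm anaerobiosis by higher nirS or hemN than in an aerobic culture.
7. Follow any znuA and mntH2 counterparts, since calprotectin also takes up zinc, manganese, and nickel, and some changes will not be due to iron.

Do not judge success by total cellular iron, which may barely fall. Avoid borrowing pvdA, pyoverdine, or antR as markers from aerobic work, because they mislead in anaerobic P. aeruginosa.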